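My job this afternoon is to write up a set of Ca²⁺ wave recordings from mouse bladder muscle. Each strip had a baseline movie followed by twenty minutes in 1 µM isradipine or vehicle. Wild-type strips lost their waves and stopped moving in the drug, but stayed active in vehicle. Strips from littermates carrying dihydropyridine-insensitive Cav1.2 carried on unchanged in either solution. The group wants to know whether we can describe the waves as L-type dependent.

Before I write that, I should ask whether isradipine could have stopped the waves some other way. That worry is real in mouse renal pelvis, where dihydropyridines can disagree. Waves that survive one may be using the less sensitive Cav1.3, and waves that vanish in isradipine may have lost T-type current too. With only wild-type tissue, I would want concentration series for several dihydropyridines and a selective T-type blocker.

The littermates settle the matter here. Their mutation removes the drug's action on Cav1.2 while leaving Cav1.3 and T-type channels just as exposed to it. If blocking either of those were enough to stop the waves, the mutant strips would have gone quiet as well. They were unaffected, so the ordinary reading holds and extra drug groups are unnecessary.

I will calculate wave frequency and amplitude before and after treatment, average the strips within each mouse, and compare drug with vehicle for each genotype. Then I will write that the waves depend on L-type channels under these conditions, with isradipine acting through Cav1.2.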